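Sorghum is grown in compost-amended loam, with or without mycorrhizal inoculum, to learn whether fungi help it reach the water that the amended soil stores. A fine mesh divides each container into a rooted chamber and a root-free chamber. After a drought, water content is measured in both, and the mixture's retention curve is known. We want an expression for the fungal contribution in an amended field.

Neglecting gravity, a flux q leaving the root-free chamber requires a head difference qR, where R is the soil's resistance. If drying weakens contact at the mesh, it adds a resistance M, and the difference becomes q(R + M). The chamber therefore stays wetter. Hyphae that merely bypass M increase depletion, yet in a field M is already zero.

Let U be the chamber water content expected without mesh, C the control value and F the colonized value. At equal outside moisture,

C − F = (C − U) + (U − F).

The first term belongs to the apparatus. Only the second suggests additional uptake, so we must measure U.

Dry saturated, fungus-free 5 cm cores from above, replicated at container density with and without mid-height mesh. Record heads 1.25 cm above and below the midpoint. Match each rooted chamber's potential to the upper sensor and convert the lower readings to water contents. Meshed cores should predict C, and plain cores supply U, subject to scatter, distance and drying rate.

Support is sparse, and these cores may show that M is negligible in your mixture.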